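Can a dead bacterium still read as alive? Tuberculosis cells stained with calcein violet and Sytox green keep both viability signals through formaldehyde fixation, so a healthy culture reads almost entirely live. Why is unknown, but blaming fixation for a poor reading can hide faulty gates or an ageing culture. Killing a cell need not erase the property that an assay uses.

**Exercise**

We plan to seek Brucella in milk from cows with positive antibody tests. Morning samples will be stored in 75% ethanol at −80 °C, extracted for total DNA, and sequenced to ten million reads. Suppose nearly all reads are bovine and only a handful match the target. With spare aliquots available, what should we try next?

**Solution**

These cells also meet a killing treatment before analysis, and it is easy to overestimate what that destroys. Ethanol replaces formaldehyde, and retained DNA replaces retained dye, although no common mechanism is established. If we assume that the bacteria now leak, we will avoid lysing cow cells and digesting exposed DNA, and pay for more cow reads instead.

Try that selective host lysis next. Even after this storage, it can reveal Brucella at roughly 20–30 cells/mL, though partial losses are possible. Spin 4 mL at 16,000 × g, remove all supernatant, resuspend in 200 µL PBS, and run HostZERO before bead beating. Include a kit blank, because extra Pseudomonadaceae may come from reagents. Pilot depleted and undepleted splits beside unspiked milk and milk spiked before preservation, and continue if target reads per million climb well clear of background.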